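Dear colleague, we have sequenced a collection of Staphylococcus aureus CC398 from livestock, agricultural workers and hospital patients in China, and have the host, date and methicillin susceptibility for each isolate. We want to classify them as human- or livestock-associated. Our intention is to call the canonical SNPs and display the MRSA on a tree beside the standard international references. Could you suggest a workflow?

Put regional animal genomes in your tree, and keep the methicillin-susceptible isolates in. China has an animal-adapted clade that lies outside the classic livestock lineage and carries the human SNP alleles. It includes pig MRSA but is mostly susceptible. Without those relatives, its members look like human strains that have just reached animals, and you will undercount livestock association.

Combine your whole collection with public Chinese animal, worker and patient genomes and the international references. Align the core genome, mask recombination and infer the tree. Let the SNPs identify the classic livestock clade, without treating everything else as human. Then display host, SCCmec, resistance genes and scn, chp and sak throughout.

Make assignments from well-supported clades:

- Classic livestock members show livestock SNPs and usually tet(M).
- Regional livestock members show human SNPs, sit among animal isolates and have an incomplete or absent immune evasion cluster. Supporting evidence includes tet(L), aac(6')-aph(2'') and erm(B), often on one island, and sometimes fexA or an SCCmec partly like type IX.
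- Human-associated members show human SNPs, sit among human isolates and generally retain immune evasion genes. Hospital MRSA typically have a truncated type V SCCmec.
- Other placements remain unresolved.

Develop local markers using farm and hospital collections gathered over the same period. Require presence in at least 70% of both isolates and sequence types from one source, and in under 30% of both from the other. Bear in mind that farm MRSA in central China have been overwhelmingly CC9, so farm-wide markers largely describe that lineage.

Before reporting, check that each clade's hosts match its gene content. Individual genes mislead: hospital ST239 and ST5 often carry aac(6')-aph(2''), and pig MRSA may lack fexA. A patient's place in the animal clade shows ancestry without proving exposure. Farm data remain sparse, and your tree may show that the classic lineage dominates some herds.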